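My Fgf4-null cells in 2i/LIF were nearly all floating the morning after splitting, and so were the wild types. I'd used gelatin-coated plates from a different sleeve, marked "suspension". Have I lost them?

Probably not, as long as you haven't aspirated the floaters. Suspension plates aren't tissue culture treated and hold gelatin poorly, which explains why both lines failed together. ES cells generally survive well as floating aggregates in 2i/LIF, and a night like that shouldn't cost them their pluripotency.

I'd replate them today:

- Coat tissue culture treated plates with 0.1 to 0.2% gelatin for at least 30 minutes at 37°C.
- Collect the medium, rinse the old plates to recover loose cells, and spin at 200 to 300 g for three to five minutes.
- Check a little with trypan blue. Bright, smooth clusters that exclude dye are healthy, whereas dark, ragged clumps and shrunken single cells are dying.
- Plate small clusters as they are. Give larger balls three to five minutes in Accutase, pipette gently, dilute and spin again, since big aggregates attach unevenly.
- Seed in fresh 2i/LIF at about 30,000 live cells per cm², using a smaller well if recovery is low, and leave them undisturbed overnight.

Most should be attached tomorrow, with domed colonies in two or three days. Feed gently down the wall, because 2i colonies hold on loosely even on the right plastic. Give both lines a normal passage or two before using them for an experiment.

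If they are alive but still floating, move them onto laminin at about 10 µg/ml and make fresh gelatin. Adding 1% ES-grade serum overnight also helps attachment, if your experiments allow it. Should viability be very poor, plate what you have and thaw a backup alongside it, checking the medium and dissociation reagent first, as the plastic alone shouldn't kill them.

If you've already changed the medium, feed whatever is left, since a few attached colonies can rebuild the culture. Put that sleeve somewhere separate, too. It will be handy for embryoid bodies.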